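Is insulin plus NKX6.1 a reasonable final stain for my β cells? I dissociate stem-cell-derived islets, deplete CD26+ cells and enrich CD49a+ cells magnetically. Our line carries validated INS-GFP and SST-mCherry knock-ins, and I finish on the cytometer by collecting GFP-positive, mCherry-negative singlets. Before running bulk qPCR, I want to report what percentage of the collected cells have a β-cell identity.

Yes, use that pair. When CD26 depletion and CD49a capture are the only selection, δ cells can travel with β cells, and somatostatin becomes the better second antibody. Labs differ on this, and your recorded mCherry events will show whether it happened in your bead fraction. However, your last gate already excludes somatostatin-expressing cells, so that source of contamination is gone. Do your normal post-sort reanalysis, stain for insulin and NKX6.1, and count several hundred cells. Report the double-positive cells as a percentage of all DAPI+ nuclei.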